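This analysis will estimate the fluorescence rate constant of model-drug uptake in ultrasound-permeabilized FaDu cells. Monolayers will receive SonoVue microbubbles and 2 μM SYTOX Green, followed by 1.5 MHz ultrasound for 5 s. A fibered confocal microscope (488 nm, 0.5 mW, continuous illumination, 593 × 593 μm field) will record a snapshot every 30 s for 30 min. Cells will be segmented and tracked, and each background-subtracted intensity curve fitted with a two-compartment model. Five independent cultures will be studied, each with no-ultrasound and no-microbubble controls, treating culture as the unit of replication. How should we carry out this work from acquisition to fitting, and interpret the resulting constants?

The laser stays on between snapshots, so nuclei are illuminated for the full 30 minutes. Spreading 0.5 mW over this field gives roughly 0.14 W/cm², or 250 J/cm² in total, enough to make appreciable SYTOX Green bleaching likely. Bleaching makes curves plateau early or decline, inflating the fitted constant even when the fit looks good. For illustration, bleaching at 0.05 per minute could add about 25% to a true constant of 0.2. The controls will remain mostly dark and cannot reveal this.

We will therefore shutter the laser between frames. If that is impossible, we will record permeabilized, fully stained cells under identical illumination and dye conditions, and include their measured loss rate in the model. Comparing endpoints with previously unilluminated fields will check the correction.

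We will then fit each tracked nucleus, take the median constant per culture, and report the mean and confidence interval across the five cultures. Corrected constants will describe dye entry and DNA binding together, while uncorrected ones should not be reported as uptake rates.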